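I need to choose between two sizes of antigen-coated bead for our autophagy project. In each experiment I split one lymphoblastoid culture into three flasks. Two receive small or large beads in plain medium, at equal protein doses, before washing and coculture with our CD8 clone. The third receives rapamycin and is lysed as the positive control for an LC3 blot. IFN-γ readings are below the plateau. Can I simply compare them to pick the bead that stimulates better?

Yes, you can. Rapamycin complicates this assay when treated presenting cells go on to meet T cells, because it can lower IFN-γ even after washing and independently of processing. That situation calls for a matched peptide control. Your treated cells all end up on a blot, so the drug cannot affect either coculture.

Calculate ln(IFN-γ with small beads / IFN-γ with large beads) for each independent experiment, and test the mean against zero. Exponentiate the mean and its confidence limits to report a fold difference, then choose the stronger bead if the difference is convincing.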